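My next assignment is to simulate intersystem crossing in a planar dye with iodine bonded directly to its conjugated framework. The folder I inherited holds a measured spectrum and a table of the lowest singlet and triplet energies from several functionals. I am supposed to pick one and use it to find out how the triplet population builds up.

Tables like mine come from requesting a few roots around the visible band, which typically returns only weakly coupled ππ* states. Strong spin–orbit coupling involves much higher charge-transfer excitations out of iodine's in-plane lone pairs. B3LYP may win on the spectrum yet underestimate those by more than 1 eV, exaggerating their mixing. So I must lengthen the table in both spin manifolds until the lone-pair and C–I σ* states show up, with ADC(2) as my reference. Only a functional that places them reasonably qualifies, and my dynamics must reach high enough to contain them.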